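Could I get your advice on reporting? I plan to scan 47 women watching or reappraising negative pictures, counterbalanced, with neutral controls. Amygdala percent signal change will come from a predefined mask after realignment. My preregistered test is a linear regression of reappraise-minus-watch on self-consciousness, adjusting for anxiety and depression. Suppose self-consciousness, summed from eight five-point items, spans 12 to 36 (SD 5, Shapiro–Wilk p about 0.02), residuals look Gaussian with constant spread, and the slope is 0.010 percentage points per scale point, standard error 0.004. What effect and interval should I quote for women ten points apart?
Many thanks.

A linear regression treats the predictor values as given. Its t tests and confidence intervals depend on how the errors around the fitted line behave, so self-consciousness itself need not be normally distributed. The Shapiro–Wilk p of 0.02 catches my eye, but it tests the scores, and your residuals look Gaussian with constant spread. An odd predictor distribution could matter if a few remote values controlled the slope, but a bounded questionnaire spanning 12 to 36 with an SD of 5 leaves limited room for that. I would keep the preregistered model as it stands.

For a ten-point difference, multiply both the slope and its standard error by ten, giving 0.10 and 0.04 percentage points. With 47 women, three predictors and an intercept, you have 43 residual degrees of freedom and a critical t of about 2.02. The margin is therefore about 0.08. Ten points is two standard deviations and sits comfortably within your range.

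You could write: “Adjusting for anxiety and depression, a ten-point higher self-consciousness score was associated with a reappraise-minus-watch amygdala response 0.10 percentage points higher (95% CI 0.02 to 0.18; t(43) = 2.5, p ≈ 0.016).”

Spell out the direction for your readers. If reappraisal generally lowers the amygdala signal, this positive slope means that more self-conscious women show a smaller reduction.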